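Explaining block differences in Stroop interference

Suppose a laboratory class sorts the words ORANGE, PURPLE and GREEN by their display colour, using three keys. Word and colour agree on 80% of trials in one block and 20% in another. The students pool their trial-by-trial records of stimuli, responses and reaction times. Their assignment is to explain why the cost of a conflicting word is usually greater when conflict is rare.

It is tempting to adjust for the previous trial and credit whatever survives to sustained control. However, GREEN can call up the key pressed when GREEN last appeared, even with other words in between. Responding is quicker if that key is correct again.

For k colours and congruent proportion p, congruent trials have an advantage in match probability of p − (1 − p)/(k − 1). Here that is 0.7 in one block and −0.2 in the other. Every 10 ms of matching benefit therefore contributes 9 ms of interaction, without control or cumulative learning.

To allow for this, search the uncleaned records for each word's last appearance in the same person's block. Score +0.5 if the key pressed then is correct now, and −0.5 if it is not. Discard first appearances and cases with an error now, one trial earlier or at that last appearance. Fit a multilevel congruency-by-block model to the remaining trials with and without this score.

If the score removes the interaction, the latest episode is a sufficient explanation. Any remainder could be control or contingency learning. Laboratories have reached differing results, so inspect your own adjusted estimate and its confidence interval.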